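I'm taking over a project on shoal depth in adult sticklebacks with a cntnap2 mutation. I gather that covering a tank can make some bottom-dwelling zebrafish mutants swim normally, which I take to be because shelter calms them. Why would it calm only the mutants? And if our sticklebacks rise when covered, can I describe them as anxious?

I've run the observation and its explanation together. In adult zebrafish shoals, enclosure does reduce or erase nrxn2 bottom-dwelling. It also brings out surface-dwelling in nrxn1 mutants, while wild types show no evident response. Relief from anxiety is a reasonable guess for the first effect, and unusual processing of the surroundings for the second. But a chamber changes the light too, and an altered reaction to that might produce both. Rising under cover therefore wouldn't establish anxiety, and a different gene in sticklebacks may not behave this way at all.

What I can measure is whether the genotype difference depends on the setting. One setting could miss a phenotype, with nothing in the controls to alert me. I'll film mutants and wild types exposed and enclosed, using one tank and water depth and about four fresh shoals per combination. I'll score top, middle and bottom thirds, then estimate both gaps and their difference, with shoal-level confidence intervals. Any shift will go into my report as a setting-dependent depth phenotype, and I'll leave "anxious" out.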